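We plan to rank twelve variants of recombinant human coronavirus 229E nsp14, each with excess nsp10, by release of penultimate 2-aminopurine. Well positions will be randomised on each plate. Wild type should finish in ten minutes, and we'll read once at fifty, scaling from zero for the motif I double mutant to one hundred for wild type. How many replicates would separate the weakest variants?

Edge effects are the usual fear, but randomising positions keeps them from consistently favouring any variant. What replication cannot repair is a scale whose bottom is fixed by a sample merely presumed to do nothing. If that sample reacts at all, it goes on gaining after the fast reference has run out of substrate.

On a first-order approximation, a hypothetical mutant with 5% activity would convert about half its RNA by your reading time. You would call that zero, and anything slower would score reproducibly negative. Such variants are plausible, because substitutions outside the catalytic motifs can be more disabling than those inside.

I can't say whether your double mutant is active. The SARS-CoV-2 version, D90A/E92A, is disputed: it can produce a delayed, slow, nsp10-dependent rise with this reporter, but no detectable cleavage by FRET or gel elsewhere. The reason is untested.

Spend your first plate finding out. Use separately purified proteins, and give nsp10, wild type and the double mutant their own wells beside the mixtures, keeping concentrations equal. Similar activity in a lone component points to contaminating RNase. Activity confined to the mixture favours catalysis by the mutant, though it cannot rule out wild-type carryover. Cross-check that preparation on a gel.

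For the ranking, make enzyme-free substrate your zero, read continuously well past the wild-type plateau, and compare lags and subsequent slopes per unit enzyme. Choose the replicate number from the scatter in those slopes.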